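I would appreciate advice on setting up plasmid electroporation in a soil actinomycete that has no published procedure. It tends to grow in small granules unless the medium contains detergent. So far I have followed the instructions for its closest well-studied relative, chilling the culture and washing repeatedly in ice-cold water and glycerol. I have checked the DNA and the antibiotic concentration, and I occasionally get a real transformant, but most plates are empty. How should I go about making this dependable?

Begin by finding out whether your cells stay dispersed through the washes. A strain that already forms granules may clump heavily in the cold, whatever its relative does. Clumping probably limits contact with DNA and makes the pulse uneven, so tuning the electrical settings first could waste weeks.

1. Harvest one culture without prechilling and separate it into two halves.
2. Wash one half at room temperature, three times in deionized water and once in 10% glycerol. Treat the other identically with ice-cold solutions.
3. Watch for lumps that survive resuspension, and compare both halves by microscopy.
4. Adjust to equal densities in 10% glycerol, cool both equally on ice, and pulse straight away under the same conditions. Include controls lacking DNA.
5. Divide each colony count by the micrograms of DNA and then by the fraction plated. Confirm transformants by PCR.

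Repeat from new cultures, since the advantage of warmer washes is known from only one strain and its mechanism is unproven. If they give smoother suspensions and more transformants, make them routine. If the cold half stays dispersed and does equally well, move on to the pulse settings.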